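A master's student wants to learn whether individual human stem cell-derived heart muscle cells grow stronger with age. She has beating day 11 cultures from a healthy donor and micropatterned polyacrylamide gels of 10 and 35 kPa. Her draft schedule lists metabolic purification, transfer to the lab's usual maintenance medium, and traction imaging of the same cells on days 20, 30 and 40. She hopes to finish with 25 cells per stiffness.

**Which step most needs changing, and why?**

She should omit the transfer to glucose-containing maintenance medium. It yields larger, more forceful cells at first, but decline and earlier death tend to follow, particularly at 35 kPa. Lactate purification medium can itself support single cells through day 40 without a recovery step.

**What should she do at the bench?**

From day 12 onward, she feeds every 48 hours with glucose-free RPMI 1640 containing 4 mM sodium DL-lactate, glutamine and B27 with insulin. She replates around day 17, supplying 5 µM Y-27632 and 5% KnockOut Serum Replacement for one day. As only about a third may last, she logs 75 positions on soft gels and more on stiff gels, then images with 1 Hz pacing.

**How can she tell whether it works?**

She normalises each cell to its own day 20 force and presents geometric means with retention, since losing weak cells can imitate maturation. Evidence is sparse and laboratories disagree, so she also carries a glucose group to the final day on both gels.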